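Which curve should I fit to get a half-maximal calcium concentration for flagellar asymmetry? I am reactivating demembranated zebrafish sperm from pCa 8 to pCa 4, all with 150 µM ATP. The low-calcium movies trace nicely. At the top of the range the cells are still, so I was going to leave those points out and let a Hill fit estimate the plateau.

Your 150 µM ATP stands out. Raising ATP quickens the beat but leaves fewer sperm active, particularly in high calcium, so your recipe may have erased the plateau that determines your midpoint. Before fitting, try 50, 100, 150 and 200 µM ATP at pCa 4 and in EGTA, holding ADP at 50 µM to limit frequency scatter. The exact threshold is uncertain, so count beating cells yourself. Rerun the whole curve at whichever level sustains the most steady beaters at pCa 4, probably near 50 µM, and accept the slower beat.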